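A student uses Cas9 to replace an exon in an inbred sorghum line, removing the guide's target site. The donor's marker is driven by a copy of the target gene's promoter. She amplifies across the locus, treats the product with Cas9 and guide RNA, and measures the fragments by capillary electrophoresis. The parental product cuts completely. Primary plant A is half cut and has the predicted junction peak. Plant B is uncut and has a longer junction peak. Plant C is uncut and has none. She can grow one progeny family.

Question 1: Which plant should she self?

She should self B. Its cleaved fraction, calculated as cut peak signal divided by total signal, is zero. Losing both sites probably reflects the strong, early cutting that favours heritable replacement. The long junction could come from true targeting with end joining on that side. C has no junction and may carry only end-joining mutations.

Question 2: Why is A weaker, although it looks like a perfect heterozygote?

The donor carries the target's promoter, so it can recombine into a correct junction and integrate elsewhere. Half cutting may reflect a simple mutation or changes in tissue that makes no gametes. More precise peak sizing cannot separate these possibilities.

Question 3: How can she tell whether she chose well?

The ranking has little evidence behind it, and B's junction could be donor inserted into donor. She should genotype about twelve offspring for loss of the original allele with retention of the junction, then confirm that their spanning product is solely donor-derived. Blotting and long-range PCR should follow for both ends.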